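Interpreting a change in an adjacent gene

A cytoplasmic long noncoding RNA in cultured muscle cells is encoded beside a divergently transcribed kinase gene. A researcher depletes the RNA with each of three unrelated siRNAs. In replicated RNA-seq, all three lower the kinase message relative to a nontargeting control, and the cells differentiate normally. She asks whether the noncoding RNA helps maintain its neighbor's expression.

A neighbor's response can mislead when a genomic deletion removes termination signals, allowing surviving promoters to send transcripts into nearby genes. Here the RNA was depleted with siRNAs, so every termination signal remains in the DNA, and no search for deletion-induced extensions is needed.

The ordinary analysis applies. She should verify knockdown, test gene counts against the control, and report the fold change with its uncertainty. Agreement among unrelated siRNAs makes off-target effects unlikely and supports the conclusion that the RNA helps maintain kinase expression, directly or indirectly.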